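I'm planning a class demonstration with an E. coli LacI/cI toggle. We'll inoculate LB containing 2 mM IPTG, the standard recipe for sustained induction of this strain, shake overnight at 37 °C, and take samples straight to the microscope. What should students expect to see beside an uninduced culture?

You're relying on a single customary dose, so I first asked whether it is being given a harder job than the one it was chosen for. When that happens, the input can fall short and a working system looks dead. In toggles, the harder job is recording a brief pulse: half an hour at 2 mM can leave cells off, although 10 mM would switch many of them.

Your cells, though, stay in IPTG all night and right up to sampling. That is continuous induction, exactly the use for which the dose is established, and it comfortably exceeds the few hours that switching takes at this concentration.

Expect clearly fluorescent cells in the induced culture and mostly dark ones in the control. Go ahead with 2 mM.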